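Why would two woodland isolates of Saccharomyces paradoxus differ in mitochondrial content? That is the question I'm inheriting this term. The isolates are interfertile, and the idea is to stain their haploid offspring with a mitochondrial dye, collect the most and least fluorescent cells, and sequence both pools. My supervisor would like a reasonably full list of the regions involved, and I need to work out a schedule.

The main scheduling choice is how much recombination to allow. If I sporulate once, neighboring variants stay together and I select on their summed effect. For reporter expression in S. cerevisiae, three meioses uncover considerably more loci than one, and sorting twice more doesn't compensate. A stain in another species is outside that evidence, so three is my starting guess. Since labs also get differing results, and two more cycles take real time, I want a direct comparison.

I'll sporulate the hybrid, purify spores and store a portion. The remainder will go through two more rounds of mating and sporulation, with no selection on staining. Then I'll stain haploids of one mating type from both populations together, exclude the size extremes, and collect 100,000 cells from the top and bottom 5% of size-corrected signal. A randomly sorted sample will give me a false discovery estimate.

My working expectation is a longer peak list from the intercrossed cells at the same error rate. I'll schedule both populations, and keep the extra cycles for later batches only if that list is clearly longer.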